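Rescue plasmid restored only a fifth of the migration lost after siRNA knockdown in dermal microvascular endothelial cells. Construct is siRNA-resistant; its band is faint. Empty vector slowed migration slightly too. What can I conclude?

The result is inconclusive: it neither confirms an on-target phenotype nor shows an off-target one. My best bet is that too few cells express the construct. Plasmids transfect these cells much less efficiently than siRNA does, and full rescue in a fifth of the cells could give both your faint band and your partial recovery.

The empty vector effect suggests that DNA delivery itself slows migration, which can mask rescue. Calculate recovery against knockdown plus empty vector, with control siRNA plus empty vector as the ceiling. If the gain holds across three independent experiments, you can report partial rescue.

Next, stain for the tag or co-transfect GFP, and score migration in positive and negative cells separately. Good recovery in a few positive cells points to delivery. Weak expression throughout suggests too little protein, while near-endogenous expression without recovery points to an off-target effect, an interfering tag or the wrong isoform.

Innate DNA sensing may also be suppressing expression. Try 2.5 µg plasmid per million cells with 5 µM of the TBK1/IKKε inhibitor MRT67307, added at lipofection and again when you remove the complexes at four hours. Wash it out at 24 hours and assay a day later. Treat all arms alike, and check that the band strengthens and control migration is unaffected.

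For a cleaner population assay, use lentivirus titrated to endogenous levels, then knock down. Modified mRNA also works for short assays if given 6 to 24 hours beforehand, with GFP mRNA as the control. Include a second, non-overlapping siRNA, since reproducing the defect would strengthen your case independently of rescue, and check cell numbers so that reduced growth isn't mistaken for slower migration.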